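A microbiologist naturally assumes that an isolated colony grew from one cell. Yet bacteria from root nodules can stay mixed through round after round of streaking, probably because different organisms land on the agar stuck together. A colony is one colony however many cells began it, and any census of groups hides their membership.

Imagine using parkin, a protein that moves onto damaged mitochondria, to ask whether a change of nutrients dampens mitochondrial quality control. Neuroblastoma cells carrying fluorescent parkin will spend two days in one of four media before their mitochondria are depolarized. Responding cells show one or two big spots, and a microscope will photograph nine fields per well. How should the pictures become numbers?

Each spot, like a colony, can have few contributors or many. A medium that reduces recruitment may leave a smaller, paler spot that still counts as one, and we would wrongly decide that nutrition makes no difference.

The microbiologist can shake the partners apart in detergent. The cell biologist must leave the spot intact and ask how much it holds. For each cell, add up the area of its spots, and divide their mean brightness by that of the remaining cytoplasm. Record the share of cells without spots, and inspect the mitochondria themselves, since a medium that changes their packing could also change area. Use these measures even if spot counting serves well in another cell line and distinguishes stimulated from resting cells in this one, because it can do both and still miss a partial reduction.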